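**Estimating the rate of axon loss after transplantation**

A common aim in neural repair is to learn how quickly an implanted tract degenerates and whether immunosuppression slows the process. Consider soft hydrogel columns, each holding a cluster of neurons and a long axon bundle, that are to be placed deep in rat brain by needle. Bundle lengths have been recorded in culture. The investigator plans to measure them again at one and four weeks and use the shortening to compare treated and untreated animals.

Shortening measures degeneration only if the tract arrives at full length. An open needle can admit brain tissue as it advances, even through a 420 µm bore, compressing the graft against the plunger. Neither flush loading nor retraction over a fixed plunger prevents this. Surgical damage would then be counted as biological loss and could obscure a treatment effect.

The remedy is a sheath that stays closed until the target is reached. A needle of 534 µm outer diameter takes polyurethane tubing of 559 µm inner and 686 µm outer diameter. About 20 mm provides a handhold for a 12 mm insertion, and free shaft must remain above it. One end is closed with an electric bag sealer, and the seal is trimmed to 0.5 mm. Three cuts through the seal, along the tube's axis, vent and weaken it. Seal and cuts are refined in a gel phantom until the end withstands penetration but parts under light traction.

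The graft is loaded with its deep end foremost, and the sterile sheath is applied. After the dura is opened, the assembly is lowered completely and the needle secured. Drawing the sheath upward with forceps ruptures the seal. Needle and sheath are then removed while an independent arm keeps the plunger motionless.

A few animals euthanised at once supply the true baseline. Slabs about 2 mm thick preserve the whole trajectory, which thin sections fragment. These are immunolabelled for about a week per antibody step, cleared, and imaged by confocal or multiphoton microscopy. Comparison with culture images should show distinct cell body and axon zones and axons spanning the lumen, however sound the shell appears. This check is essential because the method has only limited, qualitative support.

For each graft, retention is its length in the brain divided by its length in culture. Degeneration is the decline from mean day-zero retention, with all tissue processed identically. Expect perhaps half of grafts to lack full-length axons after a month. Both groups need identical sheaths, since these widen the track by about 150 µm.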